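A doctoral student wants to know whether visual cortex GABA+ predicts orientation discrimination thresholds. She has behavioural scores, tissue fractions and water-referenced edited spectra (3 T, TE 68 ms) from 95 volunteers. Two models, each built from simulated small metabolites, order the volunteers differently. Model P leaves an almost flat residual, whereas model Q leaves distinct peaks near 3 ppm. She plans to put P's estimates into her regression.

**1. Why might P be the poorer predictor?**

Lacking macromolecules, it may have widened GABA to absorb them and an unrelated 3.2 ppm signal. This flattens the residual while obscuring the individual variation her regression needs.

**2. What should she examine first?**

She should superimpose mean components and baselines on the data, then compare how each model's tissue-uncorrected estimates rank-correlate with grey matter fraction, a rough proxy for accuracy.

**3. When should she use Q?**

She should use it if P spills over 3.2 ppm while Q neither does so nor raises its baseline under 3.0 ppm, especially if Q follows grey matter better.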